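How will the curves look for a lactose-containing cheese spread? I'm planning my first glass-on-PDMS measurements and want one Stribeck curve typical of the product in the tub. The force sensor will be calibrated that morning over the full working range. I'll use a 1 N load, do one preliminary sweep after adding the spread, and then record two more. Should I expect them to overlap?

Best answer

People often worry about trusting the small forces involved, but your calibration covers them.

Look instead at the unrecorded pass over your sample. Any procedure that alters what it touches can produce very repeatable readings once the alteration is complete, so agreement doesn't show that the original survived.

Your two curves may well overlap. Both are likely to have a lower, narrower low-speed peak than the sweep you skipped, probably because that sweep turns fat droplets into a lubricating film. You would be reporting the product as more slippery than it is.

Record from the very first movement, and get your replicates by loading fresh aliquots, each rested for the same time. Run three ascending sweeps on each. Average only the first sweeps for your typical curve, after checking them individually for a dip, beyond which even they may describe altered material. Average the second and third sweeps separately. How far their peaks drop below the first tells you how well the spread withstands shear.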